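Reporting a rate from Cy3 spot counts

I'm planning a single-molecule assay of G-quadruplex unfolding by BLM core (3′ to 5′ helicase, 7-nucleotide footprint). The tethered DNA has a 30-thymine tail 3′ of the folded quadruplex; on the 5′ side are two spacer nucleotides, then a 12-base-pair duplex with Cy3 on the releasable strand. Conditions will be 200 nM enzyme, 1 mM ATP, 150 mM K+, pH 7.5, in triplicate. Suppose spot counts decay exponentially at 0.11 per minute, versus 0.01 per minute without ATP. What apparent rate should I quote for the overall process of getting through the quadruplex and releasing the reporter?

I'm counting disappearances, so I need to know what else removes a spot. Photobleaching, tether loss and spontaneous melting of the short duplex all contribute, but they also occur without ATP. With the same enzyme concentration and illumination, they total 0.01 per minute, a lifetime of 100 minutes against about 9 minutes with ATP. Independent loss rates add, so I can subtract this background. Even doubling it would shift my answer by only 10%.

Could BLM release the reporter without getting through the quadruplex? It would have to load beside the duplex, where there are only two free nucleotides against a seven-nucleotide footprint. The 30-thymine tail offers ample room, and moving 3′ to 5′ from there brings the enzyme to the quadruplex first. In 150 mM potassium the quadruplex should be folded most of the time, and entry at a blunt duplex end is inefficient for BLM. A bypass would have to run at several hundredths per minute to matter, which seems unlikely with this geometry.

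Does anything run out? The tethered DNA is roughly picomolar averaged over the chamber, so 200 nM enzyme is in vast excess. Even if every enzyme hydrolysed one ATP per second, generous for mostly DNA-free helicase, consumption would be about 12 µM per minute. Roughly three quarters of the ATP would remain after 20 minutes, when nearly 90% of spots have gone. Released strands are also far too dilute to reanneal appreciably.

I would quote an apparent ATP-dependent rate of 0.11 − 0.01 = 0.10 per minute, or about 1.7 × 10⁻³ per second, corresponding to a mean time of 10 minutes and a half-time of about 7 minutes. It applies at 200 nM BLM, 1 mM ATP and 150 mM potassium, and covers the whole process of loading, any failed attempts, quadruplex passage and reporter release.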